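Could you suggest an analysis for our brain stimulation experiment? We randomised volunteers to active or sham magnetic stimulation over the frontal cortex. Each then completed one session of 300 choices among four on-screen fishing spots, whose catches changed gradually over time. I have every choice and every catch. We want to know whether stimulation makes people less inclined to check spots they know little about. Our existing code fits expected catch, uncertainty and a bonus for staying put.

Start by replacing the bonus for staying put with a fading record of all earlier choices. People drift back to spots they used a few turns ago, independently of the catch. Your code would attribute this to a dislike of uncertainty, since those spots are the best known. Should stimulation loosen that tendency, the active group would look more curious, which could cover up the very reduction you predict.

First, build the record. Set H to zero for every spot at the start. After each choice, multiply all four values by 1 − α, then add α to the chosen spot. Fit α between 0 and 1, with lower values meaning longer memory.

Next, track expected catch μ with a Kalman filter. For the exploration bonus U, count how many different spots have been fished since the spot in question was last used. This runs from 0 to 3, and untried spots can take 3.

Then predict each choice from the values held just before it, using P(i) ∝ exp[β(μ_i + φU_i + ρH_i)]. Here β measures choice consistency, φ directed exploration and ρ perseveration.

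Fit everyone hierarchically, with an active-minus-sham difference in the group means of β, φ, ρ and probit α. Your target is the difference in φ. Do not force the groups to share ρ or α, because a real difference in either could leak into that target.

To validate the model, look for choice effects beyond lag one in a regression that also includes past catches. Cross-validate four versions in each group, crossing the two repetition terms with the count and Kalman uncertainty. The count is only a provisional favourite. Check recovery on simulated participants, including groups that differ only in ρ or α, where φ should show no difference.

Report the stimulation effect from every version, bearing in mind that changing the bonus rescales φ. I cannot predict how far, or which way, your estimate will move. If α is near 1 in both groups, your original repetition term is enough.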